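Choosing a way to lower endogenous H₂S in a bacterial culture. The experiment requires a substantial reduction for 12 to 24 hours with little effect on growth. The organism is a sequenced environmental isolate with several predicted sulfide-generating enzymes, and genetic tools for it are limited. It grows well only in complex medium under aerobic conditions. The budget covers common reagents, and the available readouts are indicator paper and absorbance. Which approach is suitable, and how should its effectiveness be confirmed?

Reduce the cysteine supply, which limits several enzymes at once. Inhibitors such as AOAA miss some routes and often impair growth. AOAA can even raise H₂S, probably by blocking cysteine synthases that consume sulfide, so check it against untreated cultures before relying on it.

1. Try a base of 1% acid-hydrolyzed casein, which is low in cystine, with tryptophan and the least yeast extract that sustains growth, starting at 0.05%.
2. Compare it with the same medium plus 0.5 mM cystine, using triplicates and sterile blanks.
3. Suspend lead acetate paper above identical cultures, replacing it at 6 and 12 hours and finishing at 24.
4. Confirm with headspace zinc acetate traps and the methylene blue assay at 670 nm, aiming for at least 70% less sulfide with similar growth curves.

If growth suffers, keep the original medium and strip H₂S with humidified air, although intracellular levels may fall less. Verify this by assaying dissolved sulfide.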